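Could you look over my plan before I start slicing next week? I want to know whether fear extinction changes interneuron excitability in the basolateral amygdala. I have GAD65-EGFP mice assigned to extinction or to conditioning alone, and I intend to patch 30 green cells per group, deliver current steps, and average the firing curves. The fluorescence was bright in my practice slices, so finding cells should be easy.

Your averages would attribute principal neuron firing to interneurons. Although this line is selective in cortex, about a third of its green basolateral amygdala cells appear to be excitatory. That estimate is tentative, so first stain sections from several mice for CaMKII and count the positive share of green cells. Meanwhile, budget at least 45 recordings per group and fill every cell with biocytin. Sparse spines and VGAT-positive boutons identify interneurons, whereas dense spines and CaMKII identify principal neurons. Firing pattern cannot decide. Compare confirmed interneurons, and report principal and unresolved cells separately.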